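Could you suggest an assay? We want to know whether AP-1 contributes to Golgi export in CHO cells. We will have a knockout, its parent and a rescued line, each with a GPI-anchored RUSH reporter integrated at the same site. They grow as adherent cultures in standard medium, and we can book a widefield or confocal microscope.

The usual worry is a quirk of the knockout clone, but your rescued line covers that.

I'm more concerned about removing one pathway and then watching an event that several could produce, since the survivors make the loss look trivial. Annexin A2, for example, is cut to nearly the same size by two proteases, and inhibiting either barely alters the blot.

Your unchanged band would be a normally fading Golgi. HeLa cells lacking AP-1 still export through microtubule-dependent, apparently unsorted tubules, which hide the defect. CHO cells may do likewise, though that needs testing.

Use the confocal to fit Golgi decay in all three lines, with and without nocodazole. Start with 10 µM, maintained from four hours before release, and verify that the parent still exports from scattered stacks. Masking should appear as a proportionally larger knockout delay in nocodazole, corrected by rescue. Also release VSVG in untreated cells, and look for tubules carrying both reporters.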